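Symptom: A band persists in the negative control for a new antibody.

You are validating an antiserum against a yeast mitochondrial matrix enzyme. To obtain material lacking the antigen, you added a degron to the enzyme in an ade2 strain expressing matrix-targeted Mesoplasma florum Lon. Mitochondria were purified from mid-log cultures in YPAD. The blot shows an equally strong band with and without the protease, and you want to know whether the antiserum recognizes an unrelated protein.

Likely cause: Matching bands arise when cells are collected before degradation has begun. In ade2 yeast, this protease removes tagged proteins detectably only once adenine becomes scarce and growth slows, even if it is expressed constitutively. Mid-log cells in adenine-supplemented YPD should still contain the antigen, so this blot cannot establish cross-reactivity.

Remedy: Grow both strains in synthetic medium with 2% glucose and 50 mg/L adenine to OD600 1.2–1.5, and reserve some cells. Wash the remainder and resuspend at about OD600 3 in medium with 1% glucose and 0–2 mg/L adenine. Isolate mitochondria about 4 hours later, after confirming that a tagged GFP reporter treated the same way has faded. If the enzyme also occurs outside mitochondria, treat the intact organelles with proteinase K before blotting.

Interpretation: A band that weakens only in shifted cells containing both protease and degron supports specificity. Some residual signal is expected. The adenine requirement is known mainly from reporter imaging in W303, so take hourly samples to establish your enzyme's timing before rejecting the antiserum.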